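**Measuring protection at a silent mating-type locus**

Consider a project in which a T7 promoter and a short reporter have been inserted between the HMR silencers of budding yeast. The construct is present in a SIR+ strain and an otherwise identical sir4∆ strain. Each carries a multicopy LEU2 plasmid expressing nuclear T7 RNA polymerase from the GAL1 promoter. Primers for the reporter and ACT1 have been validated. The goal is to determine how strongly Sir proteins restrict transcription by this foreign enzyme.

The choice that most affects the answer is how long the cells contain polymerase. Growing them in galactose throughout is convenient and avoids induction lags, but silent chromatin leaks during extended exposure. Expect repression on the order of a hundredfold soon after induction to shrink to a few fold with continuous growth. The measurement must therefore follow a fresh induction.

Keep all plates and starters free of galactose. Grow three independent overnight cultures per strain at 30°C in synthetic medium lacking leucine, with 2% raffinose. Avoid glucose in these cultures because it delays induction. Include strains without polymerase to measure background transcription from derepressed HMR.

Dilute to OD600 0.15 in raffinose medium, grow to 0.7 and withdraw an uninduced sample. Add one volume of prewarmed 20% galactose to nine volumes of culture. Harvest at 0.5, 1, 2, 4 and 8 hours, adding warm galactose medium to hold OD600 near 0.7–0.8. Promptly snap-freeze separate RNA and protein pellets and store them at −80°C.

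Immunoblot the polymerase at every time to verify comparable induction. Perform RT-qPCR on total RNA with random priming, since T7 transcripts seem incompletely polyadenylated and give no detectable functional protein. For each time, calculate:

Fold repression = (reporter/ACT1 in sir4∆) ÷ (reporter/ACT1 in SIR+).

Find the detection limit by diluting sir4∆ RNA. If SIR+ falls below it, substitute that limit and report a lower bound.

Plan to use the two-hour ratio, and always give the time with it. This timing rests on one locus and one expression design, so confirm in a pilot that sir4∆ is strongly induced while SIR+ remains near baseline. Later samples describe escape, whose mechanism is unsettled. The ratio cannot distinguish blocked binding from inhibition after binding, and it need not apply to other promoters, such as those driven by Gal4.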